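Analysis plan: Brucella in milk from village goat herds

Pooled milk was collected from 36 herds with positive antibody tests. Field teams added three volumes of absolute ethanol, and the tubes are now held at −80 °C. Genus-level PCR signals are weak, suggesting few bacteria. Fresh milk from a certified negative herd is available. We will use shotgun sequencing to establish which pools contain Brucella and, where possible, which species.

The samples are in 75% ethanol, which might seem to exclude selective host lysis because damaged bacteria could lose their DNA to the nuclease. However, Brucella can remain detectable after this storage and depletion at a few tens of cells per mL. Total extraction would typically give over 95% goat reads and could miss positive herds, so depletion will be our starting method.

Ethanol tolerance is supported for only one species and kit, and losses relative to fresh milk are unknown. We will therefore begin with split samples, processed with and without depletion, alongside negative milk and milk spiked before preservation by the reference laboratory. Depletion will be retained if target reads per million increase and stand clearly above background.

1. We will thaw and mix 4 mL of each sample, representing 1 mL of milk.
2. We will centrifuge at 16,000 × g, remove the supernatant completely, and resuspend in 200 µL of PBS.
3. We will follow HostZERO, finishing depletion before bead beating for 3 minutes at 50 Hz in a precooled mill.
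4. Yields will probably be low, so extracts below 2 ng/µL will enter TruSeq Nano preparation at a fixed 50 µL.
5. Reads will be classified with Kraken2, and Brucella hits will be confirmed with BLAST.
6. Target reads will be mapped to candidate genomes and assigned to the one with the fewest SNPs per covered base.

Depth in millions of reads will equal the target reads required divided by the pilot's reads per million. We will aim for about 1,000 target reads for species, or 4,000 for a strain or close relative.

Each kit will have a sequenced blank, since reagent DNA can resemble enrichment of families such as Pseudomonadaceae and Rhizobiaceae. Undepleted portions will be reserved for questions about Staphylococcaceae, Moraxellaceae, rare families, resistance genes or free DNA.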